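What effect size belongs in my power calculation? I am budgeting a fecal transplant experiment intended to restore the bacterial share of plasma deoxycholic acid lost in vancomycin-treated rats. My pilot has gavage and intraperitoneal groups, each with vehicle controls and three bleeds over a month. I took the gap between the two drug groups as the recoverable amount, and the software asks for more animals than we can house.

That gap may badly understate what is recoverable. Weeks of intraperitoneal vancomycin can also reduce secondary bile acids, despite its renal elimination.

Compare each pilot group with its vehicle. If their profiles cluster together and several secondary bile acids are repeatedly low, power on the fraction of the gavage-versus-vehicle difference you expect to restore, using pilot variance on the log scale.

Hippuric acid drops with either route. Taurine-conjugated primary bile acids signal gut exposure more selectively, yet need not rise after injection. Intestinal delivery is still inferred, so check the injected rats' feces for drug.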